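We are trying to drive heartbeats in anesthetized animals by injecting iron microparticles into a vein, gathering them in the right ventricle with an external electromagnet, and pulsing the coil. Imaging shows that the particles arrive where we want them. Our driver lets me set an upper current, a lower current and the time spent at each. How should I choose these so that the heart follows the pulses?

Set the lower current to zero and stay there for most of each cycle. After collecting under steady current, try twice that current for 40 ms, then nothing for 160 ms, giving 5 Hz. Confirm that the field really disappears.

A modest holding current or a short gap retains the particles but nearly abolishes capture. Apparently they must loosen from the wall to strike it again, and pinned particles only press harder. Accept some washout, even though capture may fade within seconds. These timings are a starting point, so verify capture on arterial pressure.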